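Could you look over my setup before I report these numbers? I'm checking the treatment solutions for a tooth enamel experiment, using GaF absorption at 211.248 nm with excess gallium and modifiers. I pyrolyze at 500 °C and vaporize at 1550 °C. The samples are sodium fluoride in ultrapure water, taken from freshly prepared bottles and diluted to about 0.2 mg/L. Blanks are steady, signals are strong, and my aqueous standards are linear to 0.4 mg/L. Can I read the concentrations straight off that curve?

Yes, use the curve. Vaporizing above roughly 1300 °C biases GaF results when samples contain calcium, which probably captures fluorine once atomized, or phosphate, whose overlapping spectrum strengthens with heat. Your bottles hold only sodium fluoride and water and have never touched enamel, so neither interferent is present. Any sensitivity lost at 1550 °C is lost equally by samples and standards.

Keep your program, correct for the blank, read off each concentration and multiply by its dilution factor. Report the replicate means and their spread. Nothing needs rerunning.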